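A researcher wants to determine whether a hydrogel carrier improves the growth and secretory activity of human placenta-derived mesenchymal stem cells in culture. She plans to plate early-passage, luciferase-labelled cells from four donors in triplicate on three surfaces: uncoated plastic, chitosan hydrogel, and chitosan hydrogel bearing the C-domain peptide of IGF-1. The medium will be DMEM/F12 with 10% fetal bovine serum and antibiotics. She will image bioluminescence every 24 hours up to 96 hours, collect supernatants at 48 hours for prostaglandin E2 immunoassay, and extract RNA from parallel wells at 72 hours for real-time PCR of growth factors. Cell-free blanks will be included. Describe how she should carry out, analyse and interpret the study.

A cell landing on plastic spreads within hours, whereas on chitosan it may grip weakly and cluster. Could it stop being a mesenchymal stem cell? Wholesale conversion in four days without induction medium is unlikely. Changes in shape and secretion are part of the response she wants to measure, and an endpoint CD73, CD90 and CD105 check is sufficient.

Loosely attached cells could, however, be aspirated, and large clusters may emit less light per cell. That matters most for small differences against plastic, so she should photograph wells, handle them gently and confirm growth by DNA content.

I would have her seed equal numbers, subconfluently, and image warm plates at a fixed interval after adding luciferin, expressing each signal relative to its early baseline. She should subtract surface-matched, serum-containing blanks, report 48-hour prostaglandin E2 both per well and per viable cell, and normalise 72-hour PCR to stable reference genes. After averaging triplicates, she can compare surfaces within the four donors. Plain gel against plastic tests the carrier, including any clustering it causes, while peptide gel against plain gel tests the peptide. Steeper curves support better growth, more prostaglandin per cell supports greater secretion, and higher transcripts show growth factor expression only.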